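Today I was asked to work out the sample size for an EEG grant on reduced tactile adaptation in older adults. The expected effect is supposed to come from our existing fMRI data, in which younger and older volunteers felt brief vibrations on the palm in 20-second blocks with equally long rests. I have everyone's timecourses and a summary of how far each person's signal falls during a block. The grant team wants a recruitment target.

Before calculating power, I need to know how much of that fall reflects adaptation. Each vibration's BOLD undershoot eats into later responses. If older adults have shallower undershoots, their plateau will sit higher despite identical onsets and adaptation. Should the cause be vascular, EEG might have nothing to find.

I will rescale to percent change from the 4 seconds preceding each block, provided the signal has settled. Then I will take transient, sustained and offset means at 4–6, 12–20 and 26–30 seconds, checking the timing with ages pooled. After comparing groups on these and on the fall, I will match subgroups on offset and fit sustained ~ age group + transient + offset.

If a gap remains with comparable transients and offsets, I will plan around the cautious end of its confidence interval, treating it as a rough guide for EEG. Otherwise, I will use the smallest EEG effect worth detecting. The correction is only lightly tested and can remove real effects, so the team should see the estimates before and after it.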